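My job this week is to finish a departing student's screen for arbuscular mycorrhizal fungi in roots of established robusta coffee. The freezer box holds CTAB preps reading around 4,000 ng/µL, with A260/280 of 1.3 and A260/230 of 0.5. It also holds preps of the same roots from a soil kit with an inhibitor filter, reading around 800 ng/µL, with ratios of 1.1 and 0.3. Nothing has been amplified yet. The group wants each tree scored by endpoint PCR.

On paper the CTAB tubes win, and both sets look bad enough to bin. But a spectrophotometer cannot tell me which contaminants hinder Taq. How the DNA was extracted is the better guide, and the filtered preps are the likelier to work despite their lower ratios.

Bringing them to a nominal 20 ng/µL takes 800/20, or fortyfold dilution. The real concentration will probably be lower, which a short, multicopy target can tolerate. I will add 2 µL to 25 µL reactions with AMV4.5NF and AMDGR at 1 µM each, and run 35 cycles with annealing at 58 °C. Any prep giving a sharp product around 300 bp passes, provided the water control is empty.

The CTAB tubes would need 200-fold dilution, so a blank there could mean inhibition or too little DNA. For any blank, I will test higher and lower inputs and a spike of amplifiable DNA before replacing the extract.

There is not much evidence behind this, especially for lightly colonised roots, so I will not call a tree negative from one empty lane.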